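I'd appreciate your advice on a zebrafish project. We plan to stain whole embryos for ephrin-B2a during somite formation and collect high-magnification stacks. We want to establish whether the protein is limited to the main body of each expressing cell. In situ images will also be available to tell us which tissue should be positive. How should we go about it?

Most people would fix in buffered formaldehyde and accept staining that matches the in situ pattern. That confirms only the tissue. In purple sea urchins, fixation in cytoskeleton-stabilizing PEM buffer shows most dorsal Ephrin staining on basal threads called cytonemes, which routine fixatives miss, on limited evidence, despite labeling the correct tissue.

Whether fish behave similarly isn't established, so test before claiming confinement. Split one clutch between PEM fixative and your current one, then image basal surfaces with identical settings. Switch if only PEM shows ligand-bearing threads, and stay with yours if both do.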